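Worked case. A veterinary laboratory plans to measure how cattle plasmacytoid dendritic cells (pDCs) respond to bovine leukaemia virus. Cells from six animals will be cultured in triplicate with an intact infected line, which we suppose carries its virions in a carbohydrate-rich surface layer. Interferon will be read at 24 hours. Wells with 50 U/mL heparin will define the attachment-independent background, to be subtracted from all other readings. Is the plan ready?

The subtraction relies on a soluble competitor reaching particles that are lodged in a matrix. Enclosed particles may escape competition. Moreover, a polymer with repeated binding sites can hold the matrix with one stretch and a neighbouring cell with another, encouraging the encounter that it was meant to prevent.

Here heparin could connect the infected line's surface layer to the pDCs. The background might then exceed the signal, giving negative values and prompting the laboratory to discard a working assay.

There is a specific reason for suspicion. When added to intact cells infected with the related virus HTLV-1, heparin increases pDC contacts and interferon, while transmission shows no detectable change. Shielding and bridging are probably responsible, but the evidence is slight and does not establish what happens in cattle.

The plan therefore needs a pilot. Titrate heparin within each animal's cells, using about 20,000 of each cell type. Count conjugates by imaging at 4–5 hours, read interferon at 20–24 hours, and test whether heparin changes the response to a soluble TLR7 agonist. Assay transmission independently if it is of interest. Should contacts and interferon rise with the agonist response unchanged, treat heparin as promoting adhesion and drop the subtraction.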